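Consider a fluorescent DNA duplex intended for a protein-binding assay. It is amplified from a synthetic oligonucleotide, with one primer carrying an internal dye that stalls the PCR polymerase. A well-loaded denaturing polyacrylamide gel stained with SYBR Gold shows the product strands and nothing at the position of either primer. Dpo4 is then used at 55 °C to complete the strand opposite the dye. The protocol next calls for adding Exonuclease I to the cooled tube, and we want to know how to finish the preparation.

Primer dimers need leftover primers from which to form. When primers remain, cooling to 37 °C lets them pair, and Dpo4 can extend them into duplexes that resist Exonuclease I, so the polymerase and dNTPs must be removed first. Here a sensitive gel detected no primers, and direct digestion is appropriate. Add 0.5 µl of Thermolabile Exonuclease I per 100 µl and incubate for 4 minutes at 37 °C. Keep the tube on ice until the block reaches 80 °C, heat it for 1 minute, and column-purify as usual.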